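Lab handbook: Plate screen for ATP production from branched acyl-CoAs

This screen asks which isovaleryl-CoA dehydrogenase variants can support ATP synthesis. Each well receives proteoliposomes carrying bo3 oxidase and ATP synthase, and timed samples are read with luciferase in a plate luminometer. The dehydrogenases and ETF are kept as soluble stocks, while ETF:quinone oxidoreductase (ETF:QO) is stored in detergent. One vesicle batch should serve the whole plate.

Build ETF:QO into the vesicles before removing detergent, and keep it out of the plate master mix. Dispensed onto finished vesicles, it transfers electrons but can suppress ATP synthesis from about 0.5 µM, probably through proton leak.

1. Treat 400 µL of ubiquinone-containing liposomes (10 mg/mL) with 0.5% cholate for 10 minutes on ice, so that proteins can insert.
2. Add 200 µg ATP synthase, 35 µg bo3 oxidase and then 120 µg ETF:QO. Hold in 500 µL for 15 minutes at 4 °C, so that all three incorporate together.
3. Desalt cold to seal the membranes. Pellet at 100,000 × g for one hour and resuspend in 200 µL.
4. Include wells driven by NADH and the dehydrogenase NDH-2, using vesicles made with and without ETF:QO. Similar output shows that coupling survived.
5. Titrate any later protein additions into those wells, because the threshold rests on limited evidence. NDH-2 can work at 1 µM, but that predicts nothing about other enzymes.
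6. Subtract matched gramicidin wells, since only uncoupler-sensitive ATP counts.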